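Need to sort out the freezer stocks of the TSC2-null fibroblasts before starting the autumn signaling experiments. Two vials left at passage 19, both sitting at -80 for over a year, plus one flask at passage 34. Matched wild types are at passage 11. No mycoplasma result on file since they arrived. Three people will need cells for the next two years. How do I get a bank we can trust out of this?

Rebuild from passage 19, keeping the passage 34 flask only as insurance.

1. Test that flask and the wild types for mycoplasma now.
2. Thaw one vial in quarantine into a T25, expecting reduced viability. Move the other to liquid nitrogen.
3. Grow without antibiotics for two weeks, then test for mycoplasma.
4. Confirm TSC2 loss and persistent phospho-S6K after serum starvation, alongside wild types.
5. For each line, freeze ten master vials, then expand one into about forty working vials (a million cells each, 10% DMSO, cooled slowly).
6. Store in vapor phase nitrogen and test thaw each bank.

Have everyone thaw afresh every two months. If both vials fail or test positive, request a new matched pair from the source.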